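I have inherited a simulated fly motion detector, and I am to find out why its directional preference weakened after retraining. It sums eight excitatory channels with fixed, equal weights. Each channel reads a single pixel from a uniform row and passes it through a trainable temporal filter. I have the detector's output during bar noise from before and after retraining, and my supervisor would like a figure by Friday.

Can I trust a map of the summed output? It would fall short if the channels varied in field width, orientation or surround, since pooling conceals those sources of selectivity. Here each channel sees one pixel and the weights are fixed, so only timing can have changed. I will therefore make the usual space-time map for each version, averaging the output after bar onset at every position. Then I will compare how latency and duration vary along the row. There is no need to map each channel separately.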